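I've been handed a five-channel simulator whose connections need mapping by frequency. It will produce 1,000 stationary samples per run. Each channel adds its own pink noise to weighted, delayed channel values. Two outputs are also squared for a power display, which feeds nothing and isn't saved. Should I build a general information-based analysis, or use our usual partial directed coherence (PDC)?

Squaring catches my eye, because PDC presupposes linear relationships, and a fit shifts what it cannot describe onto the terms it has. A few nonlinear couplings can scatter false links across a PDC network, probably through proxy channels, and phase shuffling can pass them. Labs differ on this, so with such couplings I would check against partial mutual information on mixed embedding, although that nonlinear measure can stumble on frequency-specific links.

For that trouble to arise, though, the squared signal must reach something I analyse. Here it ends at the display. The recorded channels contain only noise and weighted sums, leaving no nonlinear input to imitate.

I'll use PDC, which also gives the frequency breakdown we want. I'll choose the autoregressive order by the Bayesian information criterion and test each link against the usual 100 phase-randomised surrogates.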